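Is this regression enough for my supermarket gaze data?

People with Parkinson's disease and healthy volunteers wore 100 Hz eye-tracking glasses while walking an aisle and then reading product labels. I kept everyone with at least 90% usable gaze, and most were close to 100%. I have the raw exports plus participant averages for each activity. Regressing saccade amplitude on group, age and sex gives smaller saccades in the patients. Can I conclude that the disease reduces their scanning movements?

Glasses like these estimate gaze from camera images of the eye, and they mark samples invalid when the frame shifts or the lid covers the pupil. Software then extracts saccades from what remains. Each is only several samples long, so a dropout can trim it, fragment it or make it vanish, with large saccades most at risk. If patients have more dropouts, their average can fall for that reason alone. Your 90% rule does not prevent this, because saccades fill so little of the recording that even 1% loss can matter when concentrated around them.

I would analyze walking and reading separately, as follows.

Start by dividing each person's invalid samples by their total for the activity and multiplying by 100. Use a rank-sum test to compare patients with controls, and draw a scatterplot of amplitude against this value.

Keep your existing regression, and beside it fit the crucial one:

`amplitude ~ group + age + sex + percent_invalid`

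Enter loss as a number, without binning it. You need a participant random intercept only if you move to several rows each. Someone may object that Parkinson's causes the dropouts, so you should leave them alone. But if involuntary movement jostles the glasses and spoils a saccade, the resulting difference comes from the instrument.

Publish both group estimates and the loss coefficient with confidence intervals. Look beyond the p-value, because correlated predictors can widen an interval while the estimate barely moves.

Next, check your scatterplot. No adjustment will save the comparison if the groups occupy separate ranges of loss. If a few people control the slope, rerun without them or switch to `log(1 + percent_invalid)`.

A difference that remains can be called robust to data loss. Otherwise, say you cannot disentangle it from recording quality. That would not disprove it, since severe disease could cause both poor tracking and truly small saccades. The trimming explanation has had little direct testing, so compare the fits before assuming how much it matters for your glasses.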